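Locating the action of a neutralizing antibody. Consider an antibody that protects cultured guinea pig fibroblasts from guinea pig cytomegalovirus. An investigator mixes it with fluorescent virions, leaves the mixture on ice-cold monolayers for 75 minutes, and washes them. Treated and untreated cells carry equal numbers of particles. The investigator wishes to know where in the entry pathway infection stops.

Repeat the binding measurement at 37°C, scoring penetration separately. Cold binding may reflect only initial tethering, so an apparently harmless antibody could still halve stable attachment. Expose warm cells to pretreated virus for 20 minutes, substitute medium containing the same treatment, and fix 100 minutes later. Count all particles, inside and outside. Using distinct capsid and envelope labels, find the fraction of capsids that have lost their envelope. A penetration block alone lowers this fraction while sparing binding at both temperatures. How often the temperatures disagree is unknown, so test each antibody.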